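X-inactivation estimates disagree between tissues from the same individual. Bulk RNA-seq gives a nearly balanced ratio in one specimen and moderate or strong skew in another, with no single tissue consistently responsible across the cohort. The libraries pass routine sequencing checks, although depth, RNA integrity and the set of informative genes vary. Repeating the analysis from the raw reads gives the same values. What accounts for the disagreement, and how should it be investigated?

The likeliest explanation is real tissue variation, with measurement noise exaggerating some differences. Each tissue descends from a limited set of founder cells and undergoes its own drift and selection. Reanalysis reproduces any errors already in the libraries, so it cannot separate these explanations.

I would investigate in this order:

1. Compare the same sites within each individual. Use DNA-confirmed heterozygous SNPs, exclude pseudoautosomal genes, escape genes and XIST, and correct mapping bias. If estimates converge, site selection or mapping was responsible.

2. Check sampling noise. Plot skew against unique depth, RNA integrity and gene count, aiming for at least ten genes with 20 independent reads each. Averaging the larger allele fraction inflates skew at low depth, so use phased counts or a folded beta-binomial model with intervals.

3. Check autosomal SNPs, since genome-wide imbalance can mimic X skew even after mapping correction. Run each specimen's two autosomes closest in size to the X through the same pipeline. Exclude the specimen if either gives a folded estimate of 0.60 or more, after confirming that your typical samples fall below this empirical cutoff. Mismatched genotypes reveal swaps or mixtures, while broad allelic imbalance may reflect a mixture or a low-complexity library that needs remaking.

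4. Re-extract two or three separate pieces from several discordant specimens, and run targeted allele assays in duplicate with genomic DNA controls. Disagreement between duplicates is technical, whereas disagreement between pieces suggests clonal patches or cell composition and calls for wider sampling or sorting.

If the autosomes are balanced, the pieces agree and the tissues still differ, report tissue-specific ratios. Where no material remains, agreement across many X genes together with balanced autosomes is your best supporting evidence.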